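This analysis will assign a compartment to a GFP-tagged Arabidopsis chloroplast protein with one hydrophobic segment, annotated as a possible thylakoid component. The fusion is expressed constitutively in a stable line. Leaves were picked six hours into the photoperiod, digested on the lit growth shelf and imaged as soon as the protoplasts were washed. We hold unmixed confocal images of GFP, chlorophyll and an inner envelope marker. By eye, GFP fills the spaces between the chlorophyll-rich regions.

Images like these record where a fusion has accumulated after synthesis, import and sorting over the preceding hours or days. When all of that happens during a dark overnight incubation after transfection, import continues but thylakoid delivery can stall. A stromal pattern is then ambiguous and calls for paired lit and dark plates.

Here the protein accumulated in leaves on a normal light cycle, and the cells remained illuminated through isolation. There was no dark expression period to strand it, so we will analyze the existing images in the ordinary way.

For about 16 intact cells, we will calculate the Pearson correlation of GFP with chlorophyll and with the envelope marker, and report the mean and standard deviation. A chlorophyll value around 0.7 will indicate thylakoid association. A rim that closely follows the marker will indicate the envelope. Interior signal with a chlorophyll value near zero and little marker overlap will be reported as stromal, whatever the annotation predicts. No additional incubation is needed.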